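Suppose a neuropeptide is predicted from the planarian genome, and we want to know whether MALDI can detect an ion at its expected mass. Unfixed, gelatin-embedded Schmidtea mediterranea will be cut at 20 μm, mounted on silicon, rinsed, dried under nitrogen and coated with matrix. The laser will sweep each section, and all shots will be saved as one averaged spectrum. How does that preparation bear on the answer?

Begin with what the instrument records. Each laser shot samples one position and yields a spectrum Sᵢ. After N shots, the saved result is (S₁ + S₂ + … + S_N)/N.

Position appears nowhere in that expression. Shifting pieces of tissue within the swept area merely reorders the terms. A shot that lands in a gap adds background, much like a shot just beyond the section's edge.

Drying becomes a concern when position must be retained. Rinsed, unfixed planarian sections crack under nitrogen or in a desiccator, so for peptide imaging they are dried with supercritical CO₂, which lessens cracking to a visible but unmeasured degree. Here each section supplies a single average, and there is no map for a crack to disturb.

The usual procedure therefore follows. Rinse for 10 s in ice-cold 150 mM ammonium acetate and immediately for 30 s in 100% isopropanol, removing interference at m/z 1500–1600. Dry, add matrix, and compare the expected mass with a gelatin-only blank. Read a missing peak as "not detected," since rinsing may remove peptide, and keep the nitrogen drying as planned.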